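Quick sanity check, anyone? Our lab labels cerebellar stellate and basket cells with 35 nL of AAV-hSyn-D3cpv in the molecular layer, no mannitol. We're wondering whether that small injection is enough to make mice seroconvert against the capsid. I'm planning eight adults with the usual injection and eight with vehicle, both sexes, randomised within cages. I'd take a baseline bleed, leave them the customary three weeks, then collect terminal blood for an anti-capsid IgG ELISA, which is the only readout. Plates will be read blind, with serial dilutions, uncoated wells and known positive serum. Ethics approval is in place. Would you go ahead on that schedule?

An ELISA signal here is serum IgG sticking to a capsid-coated well, and you want to read it as a response caused by your usual injection. That needs the binding to be capsid-specific, new since surgery, and given enough time to appear.

Uncoated wells will expose sticky sera, and serial dilutions will show whether the binding titrates. Baseline bleeds catch antibodies that were already there, while vehicle-injected cage mates account for surgery and shared exposures. The positive serum shows that the plate can detect a response, and blind reading protects the borderline calls. Antibodies against D3cpv itself should not register on a capsid coat.

Timing deserves a closer look, since three weeks is customary for letting the sensor express, and a wait chosen for expression need not suit serology. In this case it does. Capsid protein is present from the moment of injection, so the immune response does not wait on the hSyn promoter. A primary IgG response in mice generally becomes detectable within one to two weeks and is well developed by three. Titres might still be rising, but you are asking whether the mice seroconvert, so you do not need the peak. An extra bleed or a longer wait would add little.

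Could 35 nL without mannitol deliver too little antigen to the lymph nodes? It could, but that is the question you are testing, and raising the dose would answer a different one. With the positive serum working, a negative result would mean no detectable IgG at three weeks under your normal procedure. Eight treated mice are enough to reveal a common response, although eight negatives would not exclude an occasional responder. Binding IgG also would not establish neutralisation, but you are not claiming that, and with no imaging or histology to follow, nothing else competes for the endpoint.

Yes, I would go ahead on that schedule. The interval suits the antibody response, and the controls you already have will make either outcome interpretable.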